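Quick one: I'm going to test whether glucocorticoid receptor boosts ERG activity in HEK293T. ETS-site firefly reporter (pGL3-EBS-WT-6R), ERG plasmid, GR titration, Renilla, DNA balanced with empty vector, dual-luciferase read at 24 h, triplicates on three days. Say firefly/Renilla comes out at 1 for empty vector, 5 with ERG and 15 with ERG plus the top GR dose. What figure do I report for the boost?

Your signal starts with transcription from the ETS reporter, becomes firefly enzyme accumulated over 24 hours, and is then divided by Renilla. The comparison that isolates adding GR is ERG plus GR against ERG alone, since the value of 15 includes the fivefold effect ERG already had.

At the transcription step, GR might drive the reporter independently of ERG. To supply the extra ten units additively, GR alone would have to give about 11, and to act as a general multiplier it would have to give about 3. The reporter is built around ETS sites, and you list no added glucocorticoid, so strong direct activation through stray backbone sites seems unlikely. A small contribution is possible, and wells with the top GR dose but no ERG would measure it.

GR could also change how much ERG is made from its plasmid. Balancing the DNA removes the simple loading difference, and a general change in plasmid expression should partly track with Renilla. More ERG protein would affect your explanation of the boost, though, so you would need an ERG blot before claiming greater activity per molecule.

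At the final division, GR could inflate the ratio by suppressing Renilla. Creating the whole effect would require Renilla to fall by about two-thirds while firefly stayed flat. That is a large shift, nothing here points to it, and you would see it immediately in the raw counts.

Report a threefold boost over ERG alone (15/5), which is a 200% increase, at the top GR dose. Calculate it within each day and summarise the three days. Describe it as a threefold increase in ERG-driven reporter activity, showing 1, 5 and 15 alongside it. Subtracting the baseline gives 3.5-fold (14/4), but that assumes GR leaves the baseline untouched, so the simple threefold figure is the one to use.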